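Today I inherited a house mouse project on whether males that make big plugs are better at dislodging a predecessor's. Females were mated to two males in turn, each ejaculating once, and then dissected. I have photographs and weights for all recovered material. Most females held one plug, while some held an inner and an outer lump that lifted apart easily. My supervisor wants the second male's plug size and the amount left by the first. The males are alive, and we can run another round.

Calling the inner lump "first male" and the outer one "second male" could distort both of my variables at once. Any second-male material in the inner lump would be subtracted from his plug and counted as his predecessor's leftovers. I could manufacture the very pattern we are looking for, with small plugs apparently leaving more behind.

Such mixing occurs in bank voles despite a clean separation. The evidence is sparse, so I have no frequency for mice and no correction to apply. Nor can the weights tell me how much of the first plug fell out.

I'll record positions, lump masses and totals. For every suspected mixture, both individual masses become missing, and I'll report the number left out of that analysis. Those females stay in the retention analysis, marked unconfirmed because photographs show only appearance.

Plug size needs its own measurement. Each male gets at least a week's rest and then a mating with no rival involved. I could use seminal vesicle mass instead, but only after verifying that it predicts single-male plug mass in our mice.

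To confirm retention in the next round, I need labelling, even for intact plugs, which are usually the second male's but may be fused. One male per pair will spend at least 40 days on food in which half the lysine is carbon-13 labelled, while the other eats the matched unlabelled version. I'll sample both ends of whole plugs and both halves of each lump, then digest with trypsin for mass spectrometry.

I need an abundant, single-lysine plug peptide found in every sample. Its heavy and light peak areas, H and L, give the labelled male's share as H / [r(H + L)]. The term r is the heavy fraction of his own protein, which his single matings should put near 0.5. Other plug peptides should give similar answers.

That will show whose material is present. Since composition can change along a plug, I won't scale a sampled share up to milligrams per male.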